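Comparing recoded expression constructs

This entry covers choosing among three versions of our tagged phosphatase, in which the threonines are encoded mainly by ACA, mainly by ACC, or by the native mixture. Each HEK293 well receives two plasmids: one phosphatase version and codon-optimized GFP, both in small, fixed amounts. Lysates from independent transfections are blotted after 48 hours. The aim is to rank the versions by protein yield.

These band intensities arise from both how well a construct is expressed and how much DNA reached the cells. GFP tracks delivery, provided the treatment leaves its own expression alone. That condition can fail when a scarce tRNA is overexpressed. Extra tRNA-Thr(UGU), for example, can raise optimized GFP in HEK293 cells despite a near absence of matching codons. Here the wells receive only phosphatase and GFP plasmids. No tRNA is added, so ordinary GFP normalization is appropriate.

1. Quantify both bands within the linear range, because saturation compresses differences.
2. Divide phosphatase by GFP in each lane. This corrects for delivery as well as loading, which a total protein stain cannot do.
3. Divide each ratio by the native version's ratio from the same experiment, so that different days share a scale.
4. Glance at the GFP bands, as in any co-transfection, because a heavily expressed construct can depress its partner.
5. Average the independent transfections and rank the versions, showing the spread so that small differences are not overread.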